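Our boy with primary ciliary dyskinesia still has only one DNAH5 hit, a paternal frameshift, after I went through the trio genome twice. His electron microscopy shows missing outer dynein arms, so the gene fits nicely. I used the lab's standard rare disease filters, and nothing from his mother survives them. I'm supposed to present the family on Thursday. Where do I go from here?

The likeliest answer is a maternal DNAH5 allele that your filters discard. Pull every maternal variant across the gene, without consequence filters and allowing frequencies up to 1%.

Look first for a splice variant, whether deep intronic, synonymous or just outside the canonical site. Run SpliceAI with a 500 base distance and inspect anything above 0.1. Branchpoint variants can score as low as zero, so also run BPHunter on the full list for substitutions or deletions hitting a branchpoint or the two bases upstream. Separately, flag any new AG between branchpoint and acceptor. Both kinds need RNA confirmation, looking for exon skipping and intron retention.

Next, look for an exon deletion or duplication, which small variant pipelines miss. Run Manta and a depth caller, then inspect mother and son in IGV, where clipped reads can also reveal inversions or mobile element insertions. Finally, revisit missense variants rejected on prediction scores or quality, and check ClinVar. Include de novo calls, since the second hit needn't be inherited. All of this is feasible before Thursday.

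Meanwhile, request a nasal brushing into RNA preservative, as blood expresses DNAH5 poorly. RT-PCR can test a candidate, while RNA sequencing can search without one. Cultured, reciliated cells treated with cycloheximide help expose transcripts lost to nonsense-mediated decay.

Also check other outer arm genes, including DNAI1, DNAI2 and the docking complex genes, because he could simply be a DNAH5 carrier. If everything is negative, long-read sequencing comes next.

On Thursday, present him as having PCD with an outer arm defect and one pathogenic DNAH5 allele, with the second under investigation.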